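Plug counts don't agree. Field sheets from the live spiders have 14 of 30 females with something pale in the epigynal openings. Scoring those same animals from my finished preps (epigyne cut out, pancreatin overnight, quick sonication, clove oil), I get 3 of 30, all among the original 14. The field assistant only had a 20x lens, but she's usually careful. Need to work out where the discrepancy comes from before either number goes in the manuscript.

Your preparation probably removed most of the plugs. All three survivors being among her 14 fits loss during processing better than random scoring error. In order of likelihood:

1. The plugs were digested or shaken out. Pancreatin attacks proteinaceous secretions and sonication dislodges the remainder, so score before either step.
2. Some remain but are invisible, because clove oil can make pale material transparent. Return the 11 disputed epigynes to ethanol and inspect them under oblique reflected light. Do this first, as it's quickest.
3. Some field records were debris, dried fluid or glare, which are hard to distinguish from plugs at 20x. Field photographs, if there are any, may settle that.

To confirm, photograph about ten unprocessed females with visible plugs, then repeat after excision, digestion, sonication and clearing. Use separate vials and check the residues. If you can start with live animals, you'll also catch losses in preservative.

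For the manuscript, don't present 3 of 30 as plug frequency. Report that 14 of 30 had pale material in the openings in life and that three retained visible material after preparation. If you have no spare females to validate the field scores, call them putative plugs.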